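Any step that recovers some members of a mixture more readily than others rewrites its proportions. That links two things I've been reading.

Flies without parkin accumulate a chemical tag on injured mitochondria, but isolating the mitochondria hides most of it. The swollen, broken ones probably end up in fractions that nobody keeps. Dissolving the whole fly reveals the signal.

Similarly, an antibody used to purify HIV envelope protein can select molecules with unusually complete sugar coats, perhaps because the others fold badly. Capturing through a tag, then sorting by size, gives a fairer picture of what cells secrete.

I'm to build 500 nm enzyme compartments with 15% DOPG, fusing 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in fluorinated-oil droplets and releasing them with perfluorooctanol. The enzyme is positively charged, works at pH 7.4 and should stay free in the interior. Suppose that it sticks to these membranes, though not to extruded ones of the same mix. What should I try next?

Before changing the enzyme or salt, I should ask whether the membrane I collect still matches my recipe, since uneven losses would change it. Fusion and release are my spin or antibody column, and DOPC and dye are the missing population. They're retained about a third as well as DOPG, possibly because they enter the oil. I'd be blaming the enzyme for sticking to a more negative membrane with 33–40% DOPG.

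Unlike those researchers, I need my selective step, so I'll compensate for it. I'll measure relative retentions by LC-MS with internal standards, divide the target fractions by them and normalise. The provisional recipe is 5.5% DOPG, 93.4% DOPC and 1.1% dye. As that's an extrapolation, I'll make 4%, 6% and 9% batches and retest the enzyme in whichever measures closest to 15%.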